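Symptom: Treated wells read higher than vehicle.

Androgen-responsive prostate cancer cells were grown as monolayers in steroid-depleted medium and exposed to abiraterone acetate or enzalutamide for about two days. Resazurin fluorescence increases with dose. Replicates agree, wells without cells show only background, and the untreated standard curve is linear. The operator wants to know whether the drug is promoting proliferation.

Likely cause: The signal depends on both how many cells are present and how quickly each reduces the dye. These drugs appear to raise the second factor, so fluorescence can climb while DNA and ATP hold steady or slip. Blanks contain no cells and the standard curve contains no drug, so neither tests for this.

Action: Measure cell number by DNA content or counting. At each dose, collect fluorescence, DNA and ATP from matched wells and examine the cells. After blank subtraction, express each value as a fraction of the vehicle in the same depleted medium. Divide relative fluorescence by relative DNA to obtain R. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.

Reporting: When R repeatedly exceeds one in independent runs, describe greater reducing activity per unit DNA. Report proliferation only when DNA or counts increase.

Limits: The evidence covers few lines from a single laboratory, and the mechanism is unproven. Repeat this check whenever the drug, line, serum, exposure time or culture format changes.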